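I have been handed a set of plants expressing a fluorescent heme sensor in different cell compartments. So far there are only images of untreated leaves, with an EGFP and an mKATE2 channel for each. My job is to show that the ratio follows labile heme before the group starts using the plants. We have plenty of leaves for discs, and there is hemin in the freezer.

A hemin bath without surfactant could leave even the cytosol unchanged, probably from poor uptake, and I might reject a good sensor. I'll alter synthesis instead. Discs get 0, 0.5, 1 or 2 mM 5-aminolevulinic acid in 20 mM Tris, pH 7.4, for 24 hours in darkness. Others get 0, 125, 250 or 500 µM gabaculine for 24 hours. Against mock, EGFP/mKATE2 should fall with the precursor (more heme) and rise with gabaculine (less). I'll score cytosol, plastids and mitochondria, since nuclei barely respond. Labs disagree, so I'll check hemin alongside.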